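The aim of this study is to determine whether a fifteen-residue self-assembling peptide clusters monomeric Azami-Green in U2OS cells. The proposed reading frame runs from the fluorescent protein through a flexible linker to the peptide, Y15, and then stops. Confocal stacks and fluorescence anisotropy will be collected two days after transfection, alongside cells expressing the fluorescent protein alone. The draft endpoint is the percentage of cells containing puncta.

Nothing follows Y15 in this reading frame, an arrangement that can weaken assembly. We will therefore make N-terminal Y15 the primary construct and add a C-terminal Y15-HA arm. Because the position effect is sparsely documented, the proposed construct will remain as an expression-matched comparator.

Reduced anisotropy relative to untagged and proline-disrupted controls will replace puncta as the endpoint. Puncta appear to require cargo oligomerization, so counting them could miss assembly of this monomer. Diffuse cells with low anisotropy will be classed as probably clustered, subject to confirmation by lysate pelleting.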